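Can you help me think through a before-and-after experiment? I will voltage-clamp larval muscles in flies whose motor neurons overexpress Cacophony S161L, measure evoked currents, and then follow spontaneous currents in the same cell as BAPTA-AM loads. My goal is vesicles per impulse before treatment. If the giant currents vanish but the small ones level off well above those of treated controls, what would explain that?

The telling detail is that the small currents stay above control size. Minis at these junctions can remain enlarged despite chelation, and the cause is unresolved. They could be multivesicular, which would make your vesicle count too low, or truly larger quanta. Before loading, stimulate both genotypes in about 0.1 to 0.14 mM calcium so that most trials fail, and identify the first current peak above the failures. This is practical, though not a proven improvement. If that peak is normal and smaller than the mean mini, try it as the denominator for your working-calcium currents.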